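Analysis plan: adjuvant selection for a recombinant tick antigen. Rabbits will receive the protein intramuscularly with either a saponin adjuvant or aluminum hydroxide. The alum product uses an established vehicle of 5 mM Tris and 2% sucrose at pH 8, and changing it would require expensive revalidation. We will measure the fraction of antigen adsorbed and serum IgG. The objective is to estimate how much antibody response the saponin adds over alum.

Adsorption will not be accepted as evidence that the alum comparator is at full strength. In mice, influenza hemagglutinin stem protein on alum gives lower titers and weaker protection in NaCl-free Tris–sucrose than with 140 mM NaCl, although pH is the same and both bind over 90% of the protein. A tick antigen in rabbits could suffer a similar loss, which would inflate the saponin's apparent advantage. We will therefore proceed as follows.

1. We will prepare alum in the established vehicle and in the same vehicle with 140 mM NaCl. Concentrations will refer to the finished injection, after dilution by the adjuvant stock. Tris, sucrose, pH and aluminum will be identical.

2. We will pellet a sample of each preparation and measure free protein. Percent adsorption will be calculated as 100 × (1 − free antigen / total antigen). Binding of 70–80% will not by itself exclude a preparation.

3. We will randomize animals among the two alum arms and the saponin arm. All will receive the same limiting antigen dose, since a saturated response can conceal a difference. About eight per arm, a starting size borrowed from mice, will be adjusted for the expected variability of rabbit titers.

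4. We will keep injection volume, schedule and bleed dates the same, and assay antigen-specific IgG with the arms distributed across plates.

5. We will first compare the two alum arms on log titers, reporting the ratio of geometric means and its confidence interval. We will then report the saponin against each alum arm separately.

If salt raises titers, the salted arm will be the benchmark, and the size of the gain will be weighed against the cost of revalidation. If salt does not raise titers, we will retain the established vehicle. The extra arm goes into this study, and any manufacturing change waits for its result.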